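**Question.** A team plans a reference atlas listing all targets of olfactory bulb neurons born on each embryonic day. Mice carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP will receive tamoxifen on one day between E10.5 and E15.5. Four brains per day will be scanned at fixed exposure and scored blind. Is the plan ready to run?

**Model answer.** A complete list treats unlabelled regions as negatives, although labelling requires reporter expression as well as tagging. Assays that depend on a later step undercount whatever stumbles there. Fungal mutants that fuse normally can seem fusion-defective in colony counts, probably because the fused cells fail to grow.

Here the cells lost after successful tagging are main bulb mitral cells, whose axons this reporter barely shows. The atlas would consistently misdescribe mixed early populations as accessory-specific.

The team should first test for mitral axons after E12.5 induction, when those cells are tagged most. A blank there makes their absence on other days uninformative. It should also repeat the series with ROSA26-TRE-mGFP, changing nothing else, and accept projections traceable to labelled source neurons with either reporter.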